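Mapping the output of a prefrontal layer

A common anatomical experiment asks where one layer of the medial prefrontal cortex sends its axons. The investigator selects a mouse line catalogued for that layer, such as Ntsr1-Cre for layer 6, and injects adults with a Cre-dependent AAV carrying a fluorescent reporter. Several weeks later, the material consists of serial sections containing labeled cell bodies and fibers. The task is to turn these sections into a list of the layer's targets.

A quick reading could credit layer 6 with another layer's axons, or reject a good injection because the thalamus is dark. Catalog descriptions mostly come from primary cortex. In prefrontal cortex, Ntsr1-Cre labels either a modest number of layer 5a neurons that heavily innervate accumbens, sparing layer 6 (GN220), or chiefly layer 6 corticothalamic neurons with scattered layer 5 cells (a line listed as GN209). The evidence is limited, laboratories differ, and founder line remains an untested explanation. Establish the pattern locally:

1. Confirm the line's identity.
2. Immunostain the reporter and count labeled cells against layer markers. Layer 5a lies below the calbindin band and above the Ctip2 band, while FoxP2 identifies layer 6.
3. Survey sections every 300 micrometers, including both accumbens and thalamus. Sparse labeling alone can leave the thalamus blank.
4. Inject motor cortex in separate mice. Conventional labeling there argues against defective virus or animals.
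5. Verify targets by retrograde tracing, because layer markers cannot establish where a cell projects.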